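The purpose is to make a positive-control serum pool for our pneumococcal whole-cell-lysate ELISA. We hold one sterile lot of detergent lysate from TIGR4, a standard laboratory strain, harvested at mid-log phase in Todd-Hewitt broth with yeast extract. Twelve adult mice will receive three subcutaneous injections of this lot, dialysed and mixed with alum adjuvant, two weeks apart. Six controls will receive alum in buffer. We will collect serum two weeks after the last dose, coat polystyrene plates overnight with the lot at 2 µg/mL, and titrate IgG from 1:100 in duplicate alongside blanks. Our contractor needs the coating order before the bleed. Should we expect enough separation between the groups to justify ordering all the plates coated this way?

Three spaced doses of a complex bacterial lysate in alum should give a strong, boosted IgG response. The mixture contains hundreds of foreign proteins, and you are coating with the same lot, so the antibodies should find plenty of matching targets even if some proteins have degraded or unfolded.

Detergent deserves a look because it competes with protein for polystyrene, and you mention dialysis only for the injections. However, reaching 2 µg/mL normally involves a large dilution. For illustration, a stock containing 2 mg/mL protein and 0.5% detergent would be diluted a thousandfold, leaving 0.0005%. That might trim adsorption, but is unlikely to conceal a hyperimmune response. Serious interference would need a lot unusually rich in detergent relative to protein.

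High control readings could also narrow the gap. Unimmunised mice have natural antibodies to phosphocholine, which decorates pneumococcal teichoic acids, but these are largely IgM and you are measuring IgG. Pneumococci also lack the strong, indiscriminate IgG capture that protein A gives staphylococci. Some background at 1:100 would be unsurprising, but it should fade over the titration well before the immune signal does, and your alum controls and blanks will show its size.

Broth carried into both the injections and the coating could contribute a signal that is not pneumococcal. Yet Todd-Hewitt broth and yeast extract consist mostly of small peptides and nutrients, which are poor immunogens and are largely removed by dialysis. Any larger remnants should contribute little beside the bacterial proteins. Your pool also only needs to react reproducibly in this lysate assay, so a minor response to medium would not defeat its purpose.

Yes, you should expect ample separation, probably a hundredfold or more in titre, and pooling twelve mice will cushion the occasional weak responder. I am confident enough in a clear gap to recommend placing the full coating order as planned.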